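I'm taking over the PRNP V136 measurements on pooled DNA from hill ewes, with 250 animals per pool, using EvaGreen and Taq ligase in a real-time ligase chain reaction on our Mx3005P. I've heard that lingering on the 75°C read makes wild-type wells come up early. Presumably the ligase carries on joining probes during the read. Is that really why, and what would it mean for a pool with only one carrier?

I can be firm about the effect. A 40-second hold brings wild-type background forward by about two cycles compared with 30 seconds, and both the detection and quantification limits get roughly threefold worse. Efficiency stays the same, so my standards could look perfectly healthy.

My explanation, though, is only a candidate. The ligase might join probes that pair briefly with wild-type template or with one another, even above their predicted melting temperatures. Or the false products might form during the ligation step, with the longer hold merely helping them amplify or show up. Early wild-type curves would fit either account, so I shouldn't write mine into the protocol as fact.

Happily, a shorter hold helps under both. One heterozygous ewe among 250 contributes one allele in 500, or 0.2%, which is just the sort of frequency at which I can't afford extra background. I'll set the 75°C read to 30 seconds and work out my limits at that setting, from frequency standards and about 25 wild-type samples.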